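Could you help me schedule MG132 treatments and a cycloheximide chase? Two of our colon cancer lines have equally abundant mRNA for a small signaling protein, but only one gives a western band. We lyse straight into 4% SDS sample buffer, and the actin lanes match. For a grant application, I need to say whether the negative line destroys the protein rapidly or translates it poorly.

Compare lysis with and without 300 mM NaCl before you treat any cells. SDS alone can underreport a target even when actin matches. Your negative line may contain some protein, and if it rises under MG132 while staying below detection, you could wrongly dismiss degradation. A chase also needs a visible starting band.

1. Make two batches of 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In one, replace 0.6 mL of water per 10 mL with 5 M NaCl. Do not substitute KCl, which precipitates SDS.
2. Harvest both lines in exponential growth, wash twice in cold PBS, and divide each into two equal pellets.
3. Give each pellet one of the buffers, at about 50 µL per million cells. Keep sonication and heating identical.
4. Load equal cell equivalents on a single blot. Salt may warp lanes, so quantify entire, unsaturated bands against actin.
5. If salt reproducibly improves the signal, switch every sample to it. Confirm the band by knockdown, then titrate salt and re-extract any insoluble material to look for remaining losses. If it makes no difference, keep your buffer and report the protein as undetectable under the conditions tested.
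6. If a specific band appears but remains weak relative to the mRNA, run MG132 and cycloheximide time courses using the improved buffer. Probe for short-lived MYC to show that the drugs worked, and finish before cells start dying.

Rapid loss in the chase and accumulation under MG132 would point to degradation. Scarce, stable protein that fails to accumulate would support reduced translation, although neither assay measures synthesis directly.

The salt effect rests on qualitative evidence for RGC-32 alone, with no established mechanism, typical gain or best concentration. Your paired lysates will show whether it applies here.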